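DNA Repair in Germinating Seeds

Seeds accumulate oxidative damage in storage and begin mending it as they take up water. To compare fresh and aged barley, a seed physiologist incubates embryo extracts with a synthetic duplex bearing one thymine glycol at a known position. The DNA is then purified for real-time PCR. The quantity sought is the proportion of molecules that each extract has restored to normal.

Design one primer to cover the lesion and finish one nucleotide beyond it, with its penultimate base, an A, facing the thymine glycol. Amplify with non-proofreading Taq. Damaged strands then lag repaired ones by roughly five to six cycles, whereas proofreading enzymes leave only about one.

A conventional primer that stops short discriminates less well, because Taq copies through this lesion often enough to mimic repair. Ending directly opposite it is also weaker. Support for this placement comes from one sequence context, so screen ends from −1 to +2 (lesion at 0) on pure damaged and undamaged templates.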